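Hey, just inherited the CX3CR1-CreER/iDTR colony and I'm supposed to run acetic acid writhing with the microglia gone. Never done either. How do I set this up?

Give tamoxifen, wait four weeks, then deplete with diphtheria toxin (DT) and test three days after the last dose. The wait lets short-lived CX3CR1-positive blood cells be replaced while microglia keep the receptor, which matters in a peritoneal assay. It doesn't protect dorsal root ganglion macrophages, which can also promote pain, but their numbers recover by about day 3, while spinal microglia are still largely absent.

1. Check that your animal protocol covers everything, and arrange DT safety training, including your vaccination status.
2. Genotype the colony. Use CreER heterozygotes carrying iDTR, since homozygotes lack CX3CR1. Plan on 10 to 12 per group, balanced for sex, with Cre-negative littermates given both drugs as controls.
3. At six to eight weeks old, give tamoxifen at 75 to 100 mg/kg daily for five days. Dissolve it at 20 mg/ml in corn oil at 37°C, protected from light. Use gavage, because intraperitoneal oil inflames the cavity you will be testing.
4. Four weeks later, give two doses of DT, 50 µg/kg intraperitoneally, 48 hours apart, from single-use aliquots stored at minus 80°C. Weigh the mice daily.
5. Test on day 3, counting the last dose as day 0. Don't delay, as microglia rebound within about a week. Check open field activity or rotarod first, because depletion can cause sickness or ataxia that mimics analgesia.
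6. Habituate mice to individual clear chambers for 30 minutes. Inject fresh 0.6% acetic acid in saline intraperitoneally at 10 ml/kg, then film for 30 minutes. Count abdominal constrictions with hindlimb extension, blind to genotype. Expect a few dozen in controls.
7. Use each mouse once, and perfuse immediately with PBS and 4% paraformaldehyde. Stain thoracolumbar cord and dorsal root ganglia for Iba1, aiming for at least 80% microglial loss with ganglion counts near control.

The window is narrow and may shift with your regimen, so pilot the depletion, staining about six mice per point before DT and on days 2, 3 and 4. Choose the earliest day with recovered ganglia and depleted cord, and lower the DT dose if the mice become ill. If sickness persists, PLX5622 chow at 1,200 ppm for two weeks is gentler, though it also affects peripheral macrophages. During the wait, practise writhing on a few controls, since a misplaced injection is a common reason for no response.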